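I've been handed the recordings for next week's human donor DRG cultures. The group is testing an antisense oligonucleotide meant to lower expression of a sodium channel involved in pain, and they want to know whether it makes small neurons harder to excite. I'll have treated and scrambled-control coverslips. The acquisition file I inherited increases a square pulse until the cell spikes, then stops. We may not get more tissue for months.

That file could make a working treatment look useless. A sharp current onset recruits sodium channels before they inactivate, so a cell with fewer channels might fire once at its usual threshold. My instinct is to avoid ramps because they inactivate channels, but that is probably just what would uncover the deficit. Every cell needs both shapes.

1. I'll record within an hour of washing off the medium, note resting potential and input resistance, and hold at −60 mV.
2. I'll run 1 s ramps, increasing the peak by 100 pA until spiking is reliable or I hit 10 nA. The duration stays fixed because slope matters. My first controls must show that most cells fire below this limit.
3. I'll find step rheobase with 1 s pulses, also 100 pA apart.
4. I'll count spikes at one, two, three and four times that current. A difference might emerge only at the top.

Ramp rheobase and the fraction firing to ramps will be my primary outcomes, with Fisher's exact test for the fraction. Above all, I mustn't throw out cells that stay silent on ramps. If they still spike to a step, the recording works, and they may be the most affected neurons. I'll censor them at 10 nA, then make a second comparison using responders alone.

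From the steps, I'll label cells as single, repetitive or delayed spikers, with delayed meaning a latency of at least 100 ms at rheobase. I'll also measure the first spike's half-width and fall time. Spare coverslips can get 24 hours in normal medium alongside controls of equal age, although knockdown may well outlast that.

The human evidence for this approach is thin, especially for the responder fraction, and it concerns prolonged depolarization. Steps may detect knockdown perfectly well. Reporting both thresholds from the same cells will let me see.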